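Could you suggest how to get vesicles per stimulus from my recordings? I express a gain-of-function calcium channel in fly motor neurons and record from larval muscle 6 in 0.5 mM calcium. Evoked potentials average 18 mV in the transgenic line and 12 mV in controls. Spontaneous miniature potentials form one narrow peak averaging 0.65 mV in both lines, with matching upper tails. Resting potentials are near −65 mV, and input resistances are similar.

Most people would divide the evoked amplitude by the mean mini, and that is the right approach here.

The ratio misleads when spontaneous events contain several vesicles, as probably happens at some hyperexcitable synapses. Their minis are enlarged and can stay so even after tetrodotoxin or calcium removal abolishes the giant events. Quantal size must then come from the first peak of evoked amplitudes, with calcium lowered for each genotype until most stimuli fail. Your transgenic minis, however, match the controls in size and shape at similar input resistance. There is no inflation to correct, so you can use the recordings you have.

1. Take each muscle's mean mini as its quantal size, q, and its mean evoked amplitude as V.
2. Calculate D as the reversal potential minus the resting potential. A reversal potential near 0 mV gives about 65 mV.
3. Calculate vesicles per stimulus as m = V/[q(1 − V/D)], which approximately corrects for nonlinear summation.

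Your averages give about 38 vesicles for the transgenic line and 23 for controls. Compare the lines using the values from individual animals.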